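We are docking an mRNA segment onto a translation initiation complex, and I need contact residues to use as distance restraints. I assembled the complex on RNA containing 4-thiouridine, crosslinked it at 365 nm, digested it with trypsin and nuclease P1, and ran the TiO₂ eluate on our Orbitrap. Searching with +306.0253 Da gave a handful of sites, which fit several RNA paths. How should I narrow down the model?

Your search of a P1 digest enriched on TiO₂ lacks +385.9916 Da. Although P1 yields 5′-monophosphates, this two-phosphate adduct (4-thio-UMP − H₂S + HPO₃) can outnumber every other form, so useful restraints may be sitting among your unassigned spectra.

Search again with both masses, any attachment residue and at least two missed cleavages, omitting protein phosphorylation. Pilot dinucleotides and variants with extra phosphate or retained H₂S, keeping only convincing ones. Make the adducts cleavable, and pick the fragment remnants that maximise matches at 1% false discovery rate.

A phosphorylated peptide with the lighter adduct has an identical mass, so require several fragments excluding phosphate on serine, threonine and tyrosine. Also digest a parallel sample and add lambda phosphatase. Nucleotide diphosphates should survive while ordinary phosphopeptides, searched separately, decline. Loss of both points to peptide phosphorylation.

Support for the diphosphate's dominance is narrow, so check its share in your complex. Then repeat the docking with all well-localised contacts, counting a residue found with both adducts as one restraint.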